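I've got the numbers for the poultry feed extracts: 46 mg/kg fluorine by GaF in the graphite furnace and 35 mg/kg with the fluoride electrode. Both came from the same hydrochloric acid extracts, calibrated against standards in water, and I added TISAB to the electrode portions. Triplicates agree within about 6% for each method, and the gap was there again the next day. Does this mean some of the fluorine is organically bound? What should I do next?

Not necessarily. Feed fluorine is mostly inorganic, largely from mineral phosphates, so more likely one method is biased. Phosphate can make GaF read high through an overlapping spectrum that grows with vaporization temperature. The electrode can read low because aluminium and iron complex fluoride, or the acid overwhelms the TISAB.

Inspect the GaF spectrum for dense structured background. If you vaporize well above 1300 °C, recalibrate and remeasure near 1300 °C, where GaF still forms efficiently. Dilute further if the structure persists. A fall towards 35 mg/kg points to the furnace.

Check that the extract plus TISAB is at pH 5 to 5.5, adjusting with sodium acetate if needed. Then remeasure with extra citrate or CDTA, allowing 20 minutes to release the fluoride. A rise towards 46 mg/kg points to the electrode.

If the gap remains, run standard additions and acid blanks by both methods, though additions won't correct spectral overlaps. A feed reference material will show which method is biased. I'd only pursue organic fluorine if both pass those checks.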